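Someone screening compounds on heart muscle cells would naturally assume that enlargement signalling produces larger cells. From my reading, cells derived from human stem cells need not oblige. Their marker transcripts can climb while their area stays put, possibly because they are flat and immature, so imaging discards active compounds.

An NMR method for finding where sugars touch proteins has a comparable blind spot. A contact registers only if its spectral line remains sharp, and some contacts blur away, probably through exchange between bound and free forms. The mechanisms are unrelated, but both methods quietly add a qualification that true positives can fail.

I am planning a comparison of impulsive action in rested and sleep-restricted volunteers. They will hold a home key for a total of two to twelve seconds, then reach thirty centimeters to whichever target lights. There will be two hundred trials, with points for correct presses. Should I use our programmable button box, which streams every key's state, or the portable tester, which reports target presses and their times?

The added qualification here is a thirty-centimeter reach. Letting go early is my raised transcript or sugar contact, while pressing the target is the visible growth or sharp line. A tired volunteer who lifts off and settles back would look flawless on the portable tester, and I might conclude that sleep loss leaves restraint intact.

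I will take the button box and register incomplete responses as a main outcome next to early presses. In rats on unpenalized holds, they happen several times more often and can distinguish groups that completed responses cannot, chiefly at long waits. I can only suspect that people behave similarly. To find out, I will count pre-cue releases followed by a quick return without a target press, filter switch bounce blind to condition, and test both rates per trial against sleep condition and hold length, fixing the boundary between short and long holds in advance.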